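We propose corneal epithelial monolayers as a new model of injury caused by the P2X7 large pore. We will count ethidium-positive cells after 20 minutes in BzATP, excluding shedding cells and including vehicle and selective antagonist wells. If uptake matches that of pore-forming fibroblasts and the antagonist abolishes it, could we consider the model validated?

Reviewer's comment: Staining of already damaged cells would be the usual objection, but abolition by the antagonist would answer it.

My concern is that one modest ability is certifying a broader one, which lets partly functional cells pass. Pseudomonas mutants can clear milk agar with one enzyme and look self-sufficient, although they depend on neighbours for a second enzyme needed for growth. Ethidium uptake is your cleared agar, and you could adopt a model lacking the very pore you mean to study.

The proposed result would show ethidium permeability only. Corneal cells can match the control on that measure while excluding the larger TO-PRO-3. Please run both dyes in both cell types with your existing controls, imaging every few seconds for at least 20 minutes at 37°C. Compare onset times, and make validation conditional on antagonist-sensitive entry of both.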